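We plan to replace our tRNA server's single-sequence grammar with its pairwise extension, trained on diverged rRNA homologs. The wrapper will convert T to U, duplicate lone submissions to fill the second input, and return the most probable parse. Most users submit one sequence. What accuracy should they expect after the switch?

Duplication creates a kind of input that the model wasn't fitted to, and fitted rules handle strangers as if they were familiar. CT software designed for iodine does this to calcium, applying an iodine-sized correction for body size and overshooting.

Your model probably learned from diverged sequences that conserved positions favour pairing. A duplicate makes loops perfectly conserved too, so your upgrade would give most users extra, false pairs.

Expect sensitivity to stay the same, but the percentage of predicted pairs that are correct to fall, perhaps by ten points, though the evidence is slim. Keep the single-sequence grammar for lone or identical submissions, and use the pairwise one when there is a homolog, ideally at 55–80% identity.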